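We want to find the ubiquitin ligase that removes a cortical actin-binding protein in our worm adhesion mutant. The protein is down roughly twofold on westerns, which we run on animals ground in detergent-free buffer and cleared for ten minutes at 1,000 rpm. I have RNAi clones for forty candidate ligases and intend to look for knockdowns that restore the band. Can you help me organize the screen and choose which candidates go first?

Hold the screen until you know that the animals have actually lost protein. Your spin can remove membranes along with their attached actin regulators. If the mutant puts more of yours in that pellet, the band could halve with no degradation at all, and your hits might merely alter sedimentation.

The deciding experiment is to boil about 100 adults of each strain in 60 µl of SDS-containing lysis and sample buffer, then load about 25 worms' worth, uncleared. Do this with independent collections.

Alongside it, grind and spin matched animals, saving input. Make each pellet up to its supernatant's volume and blot equal volumes after boiling in sample buffer. Check that the two signals together recover the input, and divide the pellet signal by their sum to get p. If your loading control partitions alike in both strains, the mutant-to-control ratios should obey:

supernatant ratio = total ratio × (1 − p_mutant)/(1 − p_control).

If the total is lower, check the transcript and then screen with uncleared samples. If only p changed, shelve the ligases and image the protein against a membrane marker.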